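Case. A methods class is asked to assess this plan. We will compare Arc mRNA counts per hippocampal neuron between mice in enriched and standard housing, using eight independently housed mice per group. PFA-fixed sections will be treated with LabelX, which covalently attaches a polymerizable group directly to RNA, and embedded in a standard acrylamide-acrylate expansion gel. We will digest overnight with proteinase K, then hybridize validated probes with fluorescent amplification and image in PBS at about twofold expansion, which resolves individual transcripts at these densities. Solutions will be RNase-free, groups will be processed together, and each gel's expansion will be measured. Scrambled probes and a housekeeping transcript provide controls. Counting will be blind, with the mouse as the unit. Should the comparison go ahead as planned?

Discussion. The way to judge this is to follow an Arc transcript from the section to the final count. Fixation holds it in place largely through crosslinked protein, so overnight proteinase K could release it. Here, though, LabelX has already attached a polymerizable group to the RNA itself, and gelation ties that group into the network. The transcript therefore stays when the protein goes. Digestion also helps the tissue swell evenly and gives the probes better access.

Could the anchoring spoil hybridization? From what I know of this chemistry, it modifies a fraction of guanines and is compatible with probe binding at normal doses. Some transcripts will be missed, but the same sequence receives the same treatment in both groups, so housing should not change the fraction detected. The housekeeping transcript would reveal serious RNA loss, and the scrambled probes would reveal amplifier sticking in the gel.

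Next, the gel sits in PBS, where it is smaller than it would be in water. Merging spots could undercount the most active neurons and compress a real difference, but you state that twofold expansion resolves transcripts at these densities. Variation in swelling changes the spacing of molecules without changing their number per cell, and you are measuring it anyway.

Each spot must then be assigned to a neuron. Digestion destroys most protein epitopes, which would matter if the plan relied on antibody staining afterwards, but it does not. Nuclei ordinarily remain stainable and the hippocampal cell layers recognizable, so counts can be assigned to cell bodies in the usual way. Arc in distant dendrites escapes that assignment, as it would in any conventional section.

Finally, the counts become a comparison. Arc varies greatly between neurons, and treating each as a replicate would exaggerate certainty, but your unit is the independently housed mouse. Joint processing and blind counting deal with batch and observer bias.

None of these possible failures survives the details you give, and I am fairly confident the design is sound. Go ahead as planned.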